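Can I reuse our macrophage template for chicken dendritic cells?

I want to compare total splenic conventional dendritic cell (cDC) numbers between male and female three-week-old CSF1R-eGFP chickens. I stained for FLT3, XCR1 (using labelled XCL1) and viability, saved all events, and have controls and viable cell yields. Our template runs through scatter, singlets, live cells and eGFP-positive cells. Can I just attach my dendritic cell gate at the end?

Delete the eGFP step first. Something like 20% of splenic cDCs are dark or dim for the reporter while displaying the same amount of surface CSF1R as their green counterparts, so your template would silently drop them.

Keep the scatter gate wide, and retain the singlet and viability gates, since XCL1 also labels dead cells. Directly under live singlets, plot FLT3 against XCR1 and enclose the FLT3-high XCR1-positive cluster. Use a fluorescence-minus-one control for XCR1 and the bright cluster's lower margin for FLT3. Avoid the weaker FLT3 staining, which includes macrophage-like cells.

For each bird, cDC number equals (enclosed events ÷ live singlet events) × viable cell yield.

Now you can look at eGFP inside that gate, judging positivity against a non-transgenic bird. You should find a negative or low minority, and it stays in the count. Its absence suggests an eGFP filter is still operating upstream.

Don't keep the template and apply a multiplier. The evidence behind 20% is slim, and your files let you measure it bird by bird.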